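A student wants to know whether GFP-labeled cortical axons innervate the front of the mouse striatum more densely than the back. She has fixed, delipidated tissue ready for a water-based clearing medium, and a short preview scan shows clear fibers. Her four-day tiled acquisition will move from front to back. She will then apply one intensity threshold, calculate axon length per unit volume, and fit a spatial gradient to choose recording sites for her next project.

**Question 1. Could she obtain a gradient even if innervation were uniform?**

Yes. Position in her scan is tied to elapsed time. GFP bleaches under light and also fades while waiting at room temperature, so fewer posterior fibers may cross her threshold. The fitted slope could then send her electrodes to the wrong place. Turning down the laser leaves the fading during storage untouched.

**Question 2. How should she prepare the tissue to reduce this bias?**

She should keep 1% (w/w) EDTP (Quadrol, not EDTA) around it from index matching onward. This raises brightness in cleared tissue by somewhat less than half and helps the signal last.

For 100 g of medium, she combines 25 g urea, 22.5 g sucrose, 22.5 g antipyrine, 10 g triethanolamine, 1 g EDTP and 19 g water, then checks the refractive index. She incubates the tissue at 25 °C in the dark, with daily changes, until it is transparent. Next she mounts it in 2% agarose prepared in the medium and set at 4 °C. Her imaging bath must also contain 1% EDTP, or the additive will diffuse away. Exposure should remain low.

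**Question 3. What must she verify before trusting the slope?**

Protection is incomplete, and its size over days is poorly quantified. Beforehand, she should run adjacent slices through the four-day schedule with EDTP, without it, and without it at matched pH, since alkalinity itself affects GFP. Starting after equilibration, she calculates:

Retention = (final signal − final background) / (initial signal − initial background).

Fields viewed only at the two endpoints reveal storage losses, while repeatedly scanned fields also reflect bleaching. She should check tissue dimensions, because size changes alter density. After the real scan, she repeats the first tile. If its measured axon density has dropped by an amount comparable to her gradient, she cannot yet attribute that gradient to anatomy.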